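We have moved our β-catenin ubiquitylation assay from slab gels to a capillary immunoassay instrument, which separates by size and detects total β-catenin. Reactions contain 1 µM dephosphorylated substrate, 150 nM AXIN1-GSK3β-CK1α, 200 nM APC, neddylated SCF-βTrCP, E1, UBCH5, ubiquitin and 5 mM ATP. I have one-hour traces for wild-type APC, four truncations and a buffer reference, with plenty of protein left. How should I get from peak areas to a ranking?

The high-mass signal in those traces has two sources: phosphorylation that AXIN1 and its kinases achieve alone, and extra phosphorylation promoted by APC. Both feed the ligase. With fully active kinases, the first consumes so much substrate that variants look alike on any instrument.

Rerun with GSK3 partly inhibited in every reaction, including the buffer reference. Conversion drops more without APC, so wild-type stimulation can grow to roughly sixfold.

Start near 5 µM CHIR-99021, added before ATP, and stop at 30 minutes. Evidence for that exact dose is thin, so first try 0 to 20 µM with matched DMSO at 15, 30 and 60 minutes. Define f as the β-catenin area above the di-ubiquitylated species divided by total β-catenin area. Choose the condition with the highest wild-type-to-buffer ratio that leaves substrate and a measurable buffer signal.

Then run the whole panel there in three independent experiments, reporting [f(variant) − f(buffer)]/[f(wild type) − f(buffer)]. Use kinase-dead GSK3β as your negative control, because this much inhibitor leaves the reaction running.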